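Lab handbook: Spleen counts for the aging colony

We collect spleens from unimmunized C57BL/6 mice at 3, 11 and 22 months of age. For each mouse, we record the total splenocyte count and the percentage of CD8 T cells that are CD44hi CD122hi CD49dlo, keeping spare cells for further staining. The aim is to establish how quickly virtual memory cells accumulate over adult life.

Counting the whole gate overstates the gain by middle age, because it includes Ly49+ regulatory T cells, which peak then and later decline.

1. Add anti-Ly49 clone 14B11 in its own channel, since the usual markers cannot separate these populations.
2. Measure the gate's Ly49+ fraction, f, in every mouse, because it changes with age.
3. Calculate virtual memory frequency as gate frequency × (1 − f). Report both populations per spleen too, since spleen sizes differ.
4. Plot f against age to check this pattern here, because findings differ among labs.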